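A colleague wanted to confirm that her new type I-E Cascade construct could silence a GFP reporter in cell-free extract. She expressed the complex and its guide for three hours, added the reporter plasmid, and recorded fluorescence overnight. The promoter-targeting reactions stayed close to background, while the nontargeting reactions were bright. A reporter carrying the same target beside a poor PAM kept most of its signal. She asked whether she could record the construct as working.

Yes, she can. Expressing the effector first is a concern with type III-A Csm, whose repression can disappear after a head start, so those screens should begin with all plasmids added together. Her complex is Cascade, which blocks transcription by staying bound to DNA and tends to repress more strongly when it is made in advance. That schedule can also cause some repression at weak targets, but her poor-PAM control remained mostly bright. She should keep her protocol and report the targeting signal relative to the nontargeting signal, after subtracting background from both.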